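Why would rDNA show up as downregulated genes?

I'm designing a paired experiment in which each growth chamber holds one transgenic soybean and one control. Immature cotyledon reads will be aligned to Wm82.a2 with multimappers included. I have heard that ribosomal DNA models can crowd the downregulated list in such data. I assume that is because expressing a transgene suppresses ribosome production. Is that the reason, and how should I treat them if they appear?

The effect is real, but your explanation goes beyond what is known. Dozens of these models can pass the usual filters together and make up a quarter to a third of the lower list. Probably one difference in rRNA content is being registered at many loci. It could arise during extraction or from altered rRNA synthesis or processing, and pairing by chamber doesn't distinguish those.

Counting them separately is correct in either case. Match your hits to nuclear and organellar rRNA sequences, examine close calls, and present up and down totals both with and without the matches. Don't lump in ribosomal protein genes, whose mRNAs can shift the opposite way.

If you get matches, plot each library's rRNA reads divided by its total reads, counted once apiece, by genotype and extraction batch, and check odd samples. For unequal fractions, start by trying normalization and testing without the rDNA models. If the fractions track batches within a genotype, review your handling. If they track genotype, test your idea on fresh RNA extracted side by side, with no poly(A) selection or rRNA depletion.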